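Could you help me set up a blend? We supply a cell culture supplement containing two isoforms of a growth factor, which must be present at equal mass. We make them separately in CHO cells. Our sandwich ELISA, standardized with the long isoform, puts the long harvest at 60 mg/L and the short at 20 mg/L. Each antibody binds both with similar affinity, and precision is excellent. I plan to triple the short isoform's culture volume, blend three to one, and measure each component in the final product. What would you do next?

Blending in inverse proportion to titre is the normal calculation, but it assumes that your ELISA responds equally to both isoforms. Individual affinities cannot establish that. Capture may alter access to the detector's epitope, and a severalfold bias can coexist with excellent precision and linearity. Calibrate each isoform against itself before you book more culture capacity.

1. Purify a little of each from your actual CHO process. Determine mass concentration by A280 with the appropriate extinction coefficients.

2. Dilute both in blank harvest medium on one plate. Fit four-parameter logistic curves and examine parallelism.

3. For the short isoform, calculate r = reading against the long standard / known concentration at each dilution.

4. If r is constant, the short harvest contains 20/r mg/L, and you need 3r volumes of it per volume of long. Otherwise, remeasure against the short standard. Share a standard only if r is acceptably close to one.

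5. Test recovery at about five spike levels over several days, with preset limits such as 80–120%. If purification must wait, compare harvests by stained-gel densitometry. Expand production only for a confirmed deficit.

6. For the finished blend, use isoform-specific antibodies where available. If only the unwanted isoform has a selective antibody, capture both, mask that isoform with the unlabelled antibody, wash, and add a labelled detector that recognizes both.

7. Screen the complete capture, antigen, blocker and detector sequence by biolayer interferometry. The blocker must remain on the unwanted isoform, leave the target quickly, and compete with the detector. Some detectors escape blocking, and the approach fails if no antibody distinguishes the isoforms.

8. Increase the blocker until the unwanted isoform alone reads blank. Finally, confirm target recovery at several blend ratios, always against the target's own standard.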